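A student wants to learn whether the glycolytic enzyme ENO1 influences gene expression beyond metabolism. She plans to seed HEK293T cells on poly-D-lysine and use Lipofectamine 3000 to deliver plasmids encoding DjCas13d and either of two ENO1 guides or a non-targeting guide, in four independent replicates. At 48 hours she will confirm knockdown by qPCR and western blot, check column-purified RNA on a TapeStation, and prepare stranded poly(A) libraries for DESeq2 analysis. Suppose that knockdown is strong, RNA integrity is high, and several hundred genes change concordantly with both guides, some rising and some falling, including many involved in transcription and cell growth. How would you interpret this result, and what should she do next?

Agreement between two guides makes sequence-specific off-target effects unlikely, and the non-targeting control covers transfection and Cas13 expression. However, the two guides share more than loss of ENO1 protein. Once Cas13 binds its target, it becomes an active nuclease that can also cut bystander RNAs. ENO1 mRNA is very abundant, so both guides could activate a large amount of enzyme, while the non-targeting guide activates essentially none. DjCas13d is considered comparatively clean, but findings with abundant transcripts vary between labs, so that cannot be assumed for this target at transient plasmid doses.

The TapeStation result argues against wholesale degradation, but it mainly reflects ribosomal RNA. A messenger cut once can decay, or lose its upstream portion during poly(A) selection, without disturbing that trace. Nor do the rising genes exclude collateral cutting. DESeq2 measures relative abundance, so spared transcripts can appear to rise, and stress responses induce others. Short-lived transcripts encoding transcription and growth regulators could be especially responsive.

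Even if the changes come entirely from losing ENO1, they could still be metabolic. Restricting glycolysis can alter energy sensing, growth signalling and transcription within 48 hours. Poly-D-lysine and column purification are shared by all groups and are unlikely explanations.

I would read this as a reproducible response to targeting ENO1 with Cas13, with a substantial risk of collateral effects and no evidence yet of a non-metabolic role. I am confident the design cannot separate these explanations, though unsure which dominates. Her next step should be one rescue experiment, adding guide-resistant wild-type ENO1, catalytically inactive ENO1 or empty vector at near-native protein levels. The endogenous message will still activate Cas13, so changes that persist despite restored wild-type protein would point towards collateral activity. Changes reversed only by active enzyme would suggest metabolism, while those reversed by both forms would be credible candidates for a separate function.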